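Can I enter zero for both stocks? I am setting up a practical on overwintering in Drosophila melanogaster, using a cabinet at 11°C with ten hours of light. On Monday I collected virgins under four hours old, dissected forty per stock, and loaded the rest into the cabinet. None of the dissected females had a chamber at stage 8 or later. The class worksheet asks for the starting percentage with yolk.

**Best answer:** Yes, enter 0% for each, with the sample size. A yolk-free sample needs more thought when it comes from females that have spent weeks in that cabinet. Around week three, it may reflect a temporary low between early yolk deposition and spontaneous resumption, so you would need several dates per stock to interpret it.

Yours were dissected before any cold exposure. Females a few hours old normally have not begun depositing yolk, so your count means just what it seems to mean: both stocks started with immature ovaries.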